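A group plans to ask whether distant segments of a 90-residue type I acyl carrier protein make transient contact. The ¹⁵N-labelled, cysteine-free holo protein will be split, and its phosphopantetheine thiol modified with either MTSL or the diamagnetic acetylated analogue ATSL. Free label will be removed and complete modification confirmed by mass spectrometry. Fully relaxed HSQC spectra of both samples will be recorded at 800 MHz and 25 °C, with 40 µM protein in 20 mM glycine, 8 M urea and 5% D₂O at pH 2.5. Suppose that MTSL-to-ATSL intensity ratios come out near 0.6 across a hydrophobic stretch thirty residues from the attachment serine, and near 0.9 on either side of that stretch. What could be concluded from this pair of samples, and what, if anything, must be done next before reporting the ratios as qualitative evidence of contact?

A local dip to 0.6 looks like transient approach to the nitroxide, so I want to see whether anything else could produce it.

Could it be simple proximity along the chain? Thirty residues is well beyond the usual local broadening, even allowing for the long phosphopantetheine arm, and a featureless coil would not give a dip with recovery on both sides. A concentration mismatch would scale all peaks together. Incomplete modification is excluded by mass spectrometry, any loss of radical would weaken the effect, and full relaxation removes differences in recovery between scans.

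Could one molecule be broadening another? If I let the tethered label roam a sphere of radius 5 nm, its volume is 4.19 × 125, or about 520 nm³. Its local concentration is then 1/(6 × 10²³ × 5.2 × 10⁻²² L), roughly 3 mM, far above the 40 µM supplied by other chains. Association would have to overcome that gap despite 8 M urea and repulsion between positively charged chains at pH 2.5, so I see no need for a mixed-isotope control or dilution series.

I take more seriously the possibility that the label sticks to the hydrophobic stretch. ATSL is nearly identical, so shifts or exchange broadening caused by modification should cancel, leaving a paramagnetic effect that requires real proximity. Reducing the MTSL sample would add little. The comparison cannot show that the label contributes nothing to the attraction, but concentrated urea weakens such sticking, and this limits my wording without invalidating the measurement.

Finally, the inverse sixth-power distance dependence lets rare close approaches dominate, so I cannot extract a unique distance or population.

I would report the ratios now, with no further experiment, as qualitative evidence that the labelled arm transiently approaches the distant hydrophobic stretch within the acid- and urea-denatured protein. I am confident in that reading, which makes no claim about the native fold or the unlabelled chain.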